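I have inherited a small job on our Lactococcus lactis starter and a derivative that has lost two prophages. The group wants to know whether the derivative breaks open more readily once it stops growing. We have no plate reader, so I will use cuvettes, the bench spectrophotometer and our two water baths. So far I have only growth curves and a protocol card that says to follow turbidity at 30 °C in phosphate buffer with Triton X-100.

What would matching curves tell me if I followed the card? Triton permeabilizes membranes, so it could erase a difference that depends on them. Simply omitting it might leave too little lysis at 30 °C to judge. I need plain buffer at 37 °C as a main comparison, since warmth speeds lysis without detergent.

I will wash three independent exponential cultures per strain and resuspend them in 50 mM potassium phosphate, pH 7.0, at an OD600 near 0.7. Each gets four tubes, covering 30 and 37 °C with and without 0.05% Triton. If I cannot keep up with the cuvettes, the warm pair stays. Every 15 minutes I will mix, read and subtract the blank, then calculate percentage lysis as 100 × (1 − current OD/starting OD).

Within each condition, I want a gap larger than the culture scatter that returns on another day. One confined to plain buffer would hint at the membrane. This pattern is known from only one strain family, so my own tubes must show whether it applies here.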